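How specific is a specific marker? Neuroscientists use the protein NG2 to count dividing precursors of the cells that insulate nerve fibres. But the brain's resident immune cells can also stain for it when they divide. Irradiation makes more of them divide, exaggerating the precursors' apparent response.

In monkey cortex, the antibody SMI-32 serves as a badge of pyramidal neurons. It also marks some large cells that are probably interneurons, so a molecule restricted to those cells can seem to occur in the pyramidal class. Each marker has travelled beyond the circumstances that justified its reputation, and has picked up passengers.

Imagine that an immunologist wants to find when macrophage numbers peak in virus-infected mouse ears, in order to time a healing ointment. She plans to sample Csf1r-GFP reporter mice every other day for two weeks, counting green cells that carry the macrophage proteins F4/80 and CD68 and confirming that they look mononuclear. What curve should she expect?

Her checklist stands where NG2 and SMI-32 stood, and infection, like irradiation, changes which cells are available to satisfy it. In this tissue, cells bearing Ly6G, usually a neutrophil marker, increase from about day five and predominate after day seven. Her curve will be modestly inflated at first and could be badly inflated later. She might time the ointment to another population's peak.

Textbook order offers no protection, since these cells come after the monocytes. Nor does the length of her checklist: they can be green, F4/80+, CD68+ and mononuclear together, although their lack of CX3CR1 reporter expression makes a monocyte origin unlikely.

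She should stain every sample for Ly6C and Ly6G, using the Ly6G-specific clone 1A8, and plot the Ly6G+ and Ly6G− myeloid cells separately. She can then time treatment from the Ly6G− cells that carry her macrophage markers, ideally confirming their identity in separate CX3CR1 reporter mice.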